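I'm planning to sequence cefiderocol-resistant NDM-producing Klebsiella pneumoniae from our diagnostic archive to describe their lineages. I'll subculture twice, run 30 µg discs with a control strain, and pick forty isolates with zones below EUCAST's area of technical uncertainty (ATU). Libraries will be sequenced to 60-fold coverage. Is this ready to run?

Your study group is defined by one indirect test. If a proxy shifts with assay conditions and many specimens are borderline, selecting on it fills the group with specimens that lack the trait.

Cefiderocol discs can do this to NDM producers, probably through near-breakpoint MICs, disc differences and the agar's effect on iron-dependent uptake. With some materials, most isolates below the ATU are actually susceptible, so you could publish "resistant lineages" that are nothing of the sort.

Add a step before making libraries, because falling below the ATU doesn't establish resistance. Test every candidate, along with the ATU isolates, by microdilution in iron-depleted, cation-adjusted Mueller-Hinton broth. Keep those with MICs above 2 mg/L, checking the current breakpoint, and allow for screening many more than forty. Have a reference laboratory check a few disagreements before you fix the list.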